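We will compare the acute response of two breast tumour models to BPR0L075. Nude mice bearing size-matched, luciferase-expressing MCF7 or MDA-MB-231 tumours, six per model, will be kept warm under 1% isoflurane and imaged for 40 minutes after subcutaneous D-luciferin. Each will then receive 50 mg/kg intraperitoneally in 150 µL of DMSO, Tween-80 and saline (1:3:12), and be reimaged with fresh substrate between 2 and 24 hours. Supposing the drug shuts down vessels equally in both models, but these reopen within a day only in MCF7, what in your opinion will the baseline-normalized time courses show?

There is no vehicle-only group, and each injection contains roughly 9 µL of DMSO and 28 µL of Tween-80. These could transiently affect perfusion, but are unlikely to mimic vascular shutdown hours after intraperitoneal dosing. Both models also receive the same vehicle, so it is a poor explanation for recovery in only one.

Light output depends on blood delivering luciferin and oxygen. I expect both normalized curves to fall steeply and similarly within the first few hours, with lower, later peaks in each 40-minute acquisition. By 24 hours, MCF7 should climb back towards baseline, perhaps incompletely if cells have died, while MDA-MB-231 stays strongly suppressed.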